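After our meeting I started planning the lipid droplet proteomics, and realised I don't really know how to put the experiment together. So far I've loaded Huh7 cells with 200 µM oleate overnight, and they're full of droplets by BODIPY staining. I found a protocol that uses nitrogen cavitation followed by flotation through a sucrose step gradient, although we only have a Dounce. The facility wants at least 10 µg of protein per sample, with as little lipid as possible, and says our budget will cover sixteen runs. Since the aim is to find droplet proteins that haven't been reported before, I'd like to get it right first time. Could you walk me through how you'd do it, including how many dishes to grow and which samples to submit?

I'd submit four fractions from each of four independent preparations: washed droplets, post-nuclear supernatant, cytosol and membranes. Enrichment over the other three separates new droplet proteins from contaminants. Your Dounce is fine.

1. Grow five 15 cm dishes per preparation, loading as before. Pilot one preparation to check yield.
2. Scrape in cold PBS, pellet, and swell for 10 minutes in 3 mL of 20 mM Tris pH 7.4, 1 mM EDTA and protease inhibitors.
3. Dounce on ice for 20 to 30 strokes, then spin at 1,000 g for 10 minutes. Save some supernatant.
4. Adjust the rest to 20% sucrose, overlay with 5% sucrose and then buffer, and spin at 100,000 g for an hour in a swinging bucket, brake off.
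5. Collect the white layer, bottom soluble fraction and membrane pellet. Refloat the droplets twice.
6. Precipitate all fractions overnight in ten volumes of acetone at −20°C, wash with ether, dissolve in facility-approved SDS buffer and measure by BCA.

Before submitting, blot for PLIN2 enrichment and depletion of calnexin and GAPDH. Some ER always remains. If yield falls short, add dishes rather than skipping washes.

Prioritise candidates that track PLIN2 and ACSL3, check novelty against the Lipid Droplet Knowledge Portal, and confirm your favourites by imaging.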